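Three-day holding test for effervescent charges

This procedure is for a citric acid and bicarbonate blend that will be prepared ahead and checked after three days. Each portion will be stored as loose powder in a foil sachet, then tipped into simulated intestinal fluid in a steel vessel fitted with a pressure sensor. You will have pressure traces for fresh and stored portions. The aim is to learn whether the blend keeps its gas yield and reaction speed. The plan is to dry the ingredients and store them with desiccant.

Drying the acid causes trouble when the blend has to burst the outlet of a lacquered gelatin capsule with no enteric covering. There it delays the burst and takes away more than half the pressure. This blend goes from a sachet into a steel vessel. It has no outlet to burst and no gelatin to turn brittle, and the sensor simply follows gas production. Ordinary moisture control is correct.

1. Dry the citric acid under vacuum and let it cool in a desiccator. Water carried into the blend can start the reaction during storage and waste carbon dioxide.
2. Keep the bicarbonate dry at room temperature. Strong heating decomposes it and reduces the gas available.
3. Weigh the acid after drying, and use the same proportions throughout. The monohydrate contains water, so equal masses of dried and undried material hold different amounts of acid.
4. Blend and portion in dry air with dry tools. Otherwise the powder can pick up moisture again.
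5. Seal the sachets promptly and keep them at room temperature in an airtight container with desiccant. This guards against moisture entering through an imperfect seal.
6. Run fresh portions on the day of blending. Fix the powder mass, fluid volume, headspace and temperature, since each affects the reading. Stay within the vessel's pressure rating, and close it before powder meets fluid so that no gas escapes.
7. Run the stored portions identically on day three. Compare the final pressure rise to judge gas yield, and the time to half that rise to judge speed.
8. If a stored portion reads low, inspect its sachet and check the vessel for leaks. Either a premature reaction or escaping gas can lower the reading.

Go ahead with dry ingredients and desiccant, and accept the blend if yield and speed stay within your tolerances.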